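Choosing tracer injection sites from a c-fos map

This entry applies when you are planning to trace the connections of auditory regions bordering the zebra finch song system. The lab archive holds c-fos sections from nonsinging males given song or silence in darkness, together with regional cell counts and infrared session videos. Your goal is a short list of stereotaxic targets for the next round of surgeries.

1. Score hops, steps and wing movements blind, including the hour before each session. Playback provokes hopping even in darkness, and movement activates tissue beside song nuclei, so the pooled map could send you tracing motor pathways.

2. Admit only awake, nearly motionless birds from both groups. No validated cutoff exists, so set one from resting controls before opening the counts. Record exclusions, because calm birds may be less responsive.

3. Replace losses before scheduling surgery. Retaining n birds takes about n/p, where p is the fraction qualifying. Losing half the listeners is plausible but thinly documented, so calculate p from the archive.

4. Map movers separately, because induction unique to them is movement-associated.

5. Recheck the video of any admitted bird with induction in cerebellar lobule VI or anterior striatum, which suggests missed movement.

6. Outline song nuclei, auditory borders and movement areas individually, since they can lie within tens of micrometers.

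7. Target sites where still listeners exceed still controls. Keep those that also respond to movement eligible, because some tissue does both.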